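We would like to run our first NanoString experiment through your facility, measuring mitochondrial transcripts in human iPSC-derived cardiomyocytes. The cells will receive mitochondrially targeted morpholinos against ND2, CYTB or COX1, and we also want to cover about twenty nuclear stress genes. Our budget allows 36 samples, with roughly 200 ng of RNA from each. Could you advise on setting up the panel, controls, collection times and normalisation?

I would use one custom panel covering all 13 mitochondrial protein-coding genes, both mitochondrial rRNAs, your twenty stress genes and six to eight nuclear references, such as TBP, HPRT1 and GUSB. Include ATF4, ATF5, DDIT3, ASNS and GDF15, plus TNNT2 to track cardiomyocyte content. Probes should be strand specific and avoid the morpholino binding sites.

The main risk is saturation, because mitochondrial transcripts are extremely abundant in cardiomyocytes. Reserve six samples for a pilot testing roughly 10 to 50 ng, with and without attenuation of the abundant targets, especially the rRNAs. Cartridges hold twelve samples, so check the cost of a partial run.

A morpholino blocking COX1 translation can rapidly and strongly lower that mRNA. This may not hold in cardiomyocytes, as RNA responses to translation inhibition vary, so check a COX1-silenced pilot sample before fixing attenuation.

Use the remaining thirty samples for five conditions (three morpholinos, a mitochondrially targeted control morpholino and vehicle) at 24 and 72 hours, across three independent differentiations. Ideally, the control should bind about 200 nucleotides into COX1 and spare translation, separating binding from blocking. Judge specificity at 24 hours, since untargeted transcripts may dip by 72. Balance conditions across cartridges. If only three cartridges are affordable, use one for the pilot and drop vehicle from the main experiment, comparing it with the control morpholino in the pilot instead.

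After checking the built-in controls, normalise to the geometric mean of the stable nuclear references, never to total or mitochondrial counts, and include differentiation in the statistical model.

Save parallel wells for protein and mtDNA copy number. Morpholinos can block translation without lowering their target RNA, so unchanged counts would not mean that silencing failed. Confirm each block by labelling newly made mitochondrial proteins.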